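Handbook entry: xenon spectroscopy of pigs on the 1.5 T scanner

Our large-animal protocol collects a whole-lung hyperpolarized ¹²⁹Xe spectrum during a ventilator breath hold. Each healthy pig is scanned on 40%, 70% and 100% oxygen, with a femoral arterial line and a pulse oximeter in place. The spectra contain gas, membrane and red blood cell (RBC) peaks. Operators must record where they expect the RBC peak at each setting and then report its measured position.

1. Expect the RBC shift to fall as oxygen rises, even with the oximeter at 100%. The human curve rises and levels off, whereas pigs appear to lose about 2 ppm between 40% and 100% oxygen. That is about 35 Hz here, but the estimate rests on sparse 3 T evidence and needs local confirmation.
2. Randomize the settings, wait about 20 minutes at each, keep inflation constant and defer gadolinium. This separates oxygen from time, volume and contrast effects.
3. Measure arterial oxygen pressure (PaO₂) just before every spectrum, because saturation barely distinguishes these settings.
4. Fit Lorentzian gas and RBC lines and a Voigt membrane line in the time domain. Start from your averaged spectrum, since human bounds can exclude a peak at 207 to 209 ppm.
5. Record gas-referenced shifts and the RBC-membrane separation. The membrane should stay near 197 ppm, so equal movement of both peaks points to the reference.
6. Regress RBC shift on PaO₂, using the 70% setting to check curvature. Apply the result only to healthy pigs, because it may not hold in other species or in disease.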